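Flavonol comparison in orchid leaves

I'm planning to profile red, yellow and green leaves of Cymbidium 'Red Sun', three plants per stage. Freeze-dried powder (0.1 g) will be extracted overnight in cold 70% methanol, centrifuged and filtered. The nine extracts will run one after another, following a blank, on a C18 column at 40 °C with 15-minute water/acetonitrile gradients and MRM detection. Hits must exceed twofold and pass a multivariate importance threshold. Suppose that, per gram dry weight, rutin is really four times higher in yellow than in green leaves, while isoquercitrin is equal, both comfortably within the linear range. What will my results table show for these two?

MRM identifies each compound by its retention time, precursor mass and a chosen fragment. Rutin and isoquercitrin are both quercetin glycosides, and both extract well into 70% methanol. They give the same aglycone fragment, but their precursors differ, at m/z 609 and 463 in negative mode, so they are recorded in separate channels. Within the linear range, each peak area follows concentration, and equal dry weights make those areas comparable between stages.

One possible link between the channels is that some rutin can lose rhamnose in the ion source, particularly in positive mode, and mimic isoquercitrin. That signal appears at rutin's retention time, however, and a 15-minute C18 gradient normally elutes rutin slightly before isoquercitrin. It would have to merge with the real isoquercitrin peak and rival it in size to create a twofold hit, which is unlikely when each peak is integrated at its own retention time.

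Your table should therefore show rutin at about four times the green level in yellow leaves, a log2 fold change near 2. It will clear the twofold cutoff and, with reasonably consistent plants, should also pass the importance threshold, although its exact score depends on the scaling and the other metabolites. Isoquercitrin should show a ratio near 1, a log2 fold change near 0, and will fail the fold cutoff whatever its importance score. Expect some scatter with three plants per stage, but rutin should be listed as increased and isoquercitrin as unchanged.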